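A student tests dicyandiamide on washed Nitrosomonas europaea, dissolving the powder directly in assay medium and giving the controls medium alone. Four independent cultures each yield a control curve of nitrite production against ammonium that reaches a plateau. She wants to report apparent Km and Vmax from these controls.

**When do screen controls misrepresent uninhibited kinetics?**
They can when they contain DMSO. At 0.1%, it can lower both parameters by roughly 10% to a third while sparing growth, apparently more in Nitrosospira multiformis than in N. europaea. Findings vary, so check such controls against solvent-free curves.

**Does that apply here?**
It does not, because her controls received only medium.

**How should she proceed?**
She should fit each culture's rates to v = Vmax × S/(Km + S), where S is ammonium concentration, and report means with confidence intervals.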